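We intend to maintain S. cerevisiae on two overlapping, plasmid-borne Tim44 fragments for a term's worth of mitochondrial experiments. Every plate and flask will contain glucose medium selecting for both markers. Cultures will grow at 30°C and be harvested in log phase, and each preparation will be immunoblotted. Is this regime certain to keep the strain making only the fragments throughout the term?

The usual approach infers the protein's form from the cells' survival, but survival shows only that Tim44 function is present. Indeed, full-length protein can reappear after one nonselective night. Your regime yields mitochondria without detectable intact protein, but working through its logic shows why it is no permanent guarantee.

First, viability admits cells with either both fragments or an intact gene. Second, double selection narrows this group to cells with both markers. If recombination rebuilds the gene, selection could remove recombinants that drop the spare plasmid. Third, a cell with an intact gene and both markers passes both tests. Since split cells grow more slowly, it could spread during long passage.

Selection is therefore a likely, though unestablished, reason that these conditions work. To test it, divide verified colonies between synthetic glucose media with and without selection, and blot after one night and several passages.

The blot supplies the direct check, whatever the source of an intact gene. Keep your regime, probe every preparation for both fragments and whole Tim44 beside a full-length control, and discard any showing the intact band.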